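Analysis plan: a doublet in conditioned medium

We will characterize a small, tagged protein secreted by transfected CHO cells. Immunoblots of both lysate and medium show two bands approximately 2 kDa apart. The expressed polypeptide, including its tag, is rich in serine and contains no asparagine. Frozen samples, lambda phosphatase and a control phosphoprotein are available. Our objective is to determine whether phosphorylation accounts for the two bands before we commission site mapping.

We will use a conventional comparison of phosphatase-treated and mock-treated samples. Secreted proteins often carry N-glycans, and in that case a negative digest needs repeating after PNGase F, because the bands may merge only with both enzymes. This construct has no asparagine to which an N-glycan could attach. Deglycosylation would therefore add no information.

1. We will prepare lysate and medium with protease inhibitors and without phosphatase inhibitors, exchanging the medium into a compatible buffer.
2. Each sample will be denatured, and nonionic detergent will be added to counter the SDS. We will then add reaction buffer, manganese and the control phosphoprotein.
3. Equal aliquots will receive buffer, active phosphatase or inactivated phosphatase, followed by identical incubations.
4. The reactions will run in neighboring lanes on a gel that clearly separates the pair. We will use unsaturated images to measure band spacing and total signal.
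5. A run will be accepted only if the control shifts with active enzyme and the mock lane retains the doublet. Lysate and medium will be scored independently.

If active enzyme alone yields a single band containing approximately the summed signal, we will attribute the separation provisionally to phosphorylation and proceed to mass spectrometry. If one band vanishes without a corresponding gain in the other, we will investigate degradation before drawing a conclusion. Merging in the inactivated-enzyme lane will also prompt a repeat.

If the doublet persists in an accepted run, we will report it as insensitive to phosphatase under these conditions and give priority to proteolytic processing, O-glycosylation and alternative initiation. The report will note that resistant phosphate remains possible and that this assay cannot detect phosphorylation that has no effect on migration.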